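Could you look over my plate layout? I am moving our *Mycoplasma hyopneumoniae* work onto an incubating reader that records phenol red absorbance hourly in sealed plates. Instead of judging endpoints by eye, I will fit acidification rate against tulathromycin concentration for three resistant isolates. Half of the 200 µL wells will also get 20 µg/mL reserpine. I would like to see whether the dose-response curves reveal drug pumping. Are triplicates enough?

Cut the reserpine to 5 µg/mL before worrying about replicates. Your dose is familiar from other mycoplasmas, but it holds back this organism's growth. The reader still measures acid production, so it will record that slowdown as extra inhibition in every replicate. Five can leave growth untouched while reducing a responsive isolate's minimum inhibitory concentration (MIC) a hundredfold or more. Do not assume ten is harmless.

Devote your first plate to tolerance, because few strains have been characterized. Inoculate about 10⁶ CFU/mL into 0, 5, 10 and 20 µg/mL reserpine, keeping DMSO equal and omitting tulathromycin. Keep the highest dose whose trace shows no delay, extending the range downward if all lag. Back this up with colony counts on drug-free agar each day through 96 hours, including a susceptible strain.

For 5 µg/mL wells, dilute a 1 mg/mL DMSO stock 1:100 in medium and dispense 100 µL. Retain reserpine-only and 0.5% DMSO controls for each isolate. Triplicates on separate days are a reasonable start. Alongside your fits, report MIC without reserpine divided by MIC with it. A consistent value of four or above supports efflux without identifying the pump.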